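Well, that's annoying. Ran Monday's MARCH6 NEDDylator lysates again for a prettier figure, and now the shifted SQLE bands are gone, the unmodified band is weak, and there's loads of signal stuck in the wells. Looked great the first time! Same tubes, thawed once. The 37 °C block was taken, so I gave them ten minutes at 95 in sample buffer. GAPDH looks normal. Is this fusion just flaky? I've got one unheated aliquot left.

The 95 °C step is almost certainly the culprit, and your fusion is probably fine. Hydrophobic membrane proteins such as SQLE and MARCH6 can aggregate when boiled in SDS. That explains the signal in the wells, the weak main band and the loss of the scarcer shifted bands. GAPDH is soluble, so it survives boiling.

Thaw the last aliquot on ice and take only what you need for one gel. Add sample buffer to 2% SDS with fresh 50 mM DTT, and repeat Monday's 37 °C incubation, typically 15 to 30 minutes. If the block is taken again, use an incubator or 30 minutes at room temperature. Snap-freeze the remainder in single-use portions.

Run a boiled sample alongside and transfer with the stacking gel attached. Shifted bands returning as the well signal clears will settle it. The boiled tubes are unlikely to be rescued, so that's their best use.

If the main band recovers but the shifts don't, suspect deconjugation during thawing. Make fresh lysate with 20 mM NEM and 2 mM 1,10-phenanthroline to inhibit both classes of deneddylase. Keep Monday's original scan too, as it may be perfectly publishable.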